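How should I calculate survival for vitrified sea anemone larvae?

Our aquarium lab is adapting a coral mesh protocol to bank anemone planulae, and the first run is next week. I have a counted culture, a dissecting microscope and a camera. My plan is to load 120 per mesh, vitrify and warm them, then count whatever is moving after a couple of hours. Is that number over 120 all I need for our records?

Best answer: You also need to measure how big the swimmers are. Vitrified coral larvae can apparently split into pieces that look and swim like ordinary larvae, so one animal gets counted repeatedly. Recovery in whole-larva equivalents could be just a half or a third of what the count implies. Evidence is thin even for corals, so use these steps to see whether it applies to anemones.

1. Record N for every mesh before cooling. Set aside untreated and cryoprotectant-only larvae of the same batch and age.

2. Film at 24 hours, since early movers may die overnight.

3. Count as S only normally shaped bodies swimming forward. Leave out spinners, stationary bodies and ragged pieces, even if their cilia beat.

4. Photograph about 100 randomly chosen swimmers, and about 100 from each control, with a stage micrometer. Put each in up to 1 µl of seawater in a shallow well. A 2 mm hole through two layers of electrical tape on a slide works. Flatten the meniscus so it does not magnify.

5. Fit an ellipse and calculate V = (4/3)πb²c, where b is half the long axis and c is half the short one. This assumes an oblate shape, so check that it suits your planulae.

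6. Compare volume histograms and medians. This is the step that matters most. A strong downward shift beyond any cryoprotectant-only shrinkage suggests splitting. Finding more than 120 bodies strengthens the case, but finding fewer does not clear you, because others may have died.

7. Report 100 × S/N with the treated-to-control median volume ratio. If sizes fell, call it swimmer yield, an upper bound on whole-larva survival.

You can also estimate tissue recovery by multiplying that percentage by mean swimmer volume over mean control volume, although this is unvalidated. Keep any small swimmers and test their settlement separately, as they may still be useful.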